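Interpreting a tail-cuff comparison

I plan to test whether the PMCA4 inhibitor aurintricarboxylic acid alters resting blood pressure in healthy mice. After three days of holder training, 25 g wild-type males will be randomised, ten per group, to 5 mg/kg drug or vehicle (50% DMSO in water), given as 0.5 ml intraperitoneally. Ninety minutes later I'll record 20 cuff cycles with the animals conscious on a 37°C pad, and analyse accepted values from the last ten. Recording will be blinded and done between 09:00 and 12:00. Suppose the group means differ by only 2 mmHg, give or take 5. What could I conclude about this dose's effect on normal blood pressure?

It helps to convert your vehicle into a dose. Each mouse gets 0.25 ml of DMSO, about 275 mg, or 11 g/kg. That approaches the acutely lethal intraperitoneal range, and it arrives as a roughly 7 molar solution. At 90 minutes I would expect peritoneal irritation, fluid shifts, lethargy and hypothermia, with circulatory effects that could easily exceed your 5 mmHg margin.

Tail-cuff measurement was developed for calm, warm animals with well-perfused tails. Yours may have constricted tail vessels despite the pad, giving rejected cycles and unreliable accepted ones. Matching the vehicle only cancels an additive effect. If the solvent has already depressed pressure or triggered strong compensatory constriction, a modest PMCA4-dependent change in tone could disappear in both groups.

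You could therefore conclude only that no difference was detected in mice heavily dosed with DMSO, which leaves the effect on normal blood pressure unanswered. I wouldn't run this as written, on welfare grounds too. You need just 0.125 mg per mouse, so try a water-soluble salt at 1.25 mg/ml in 0.1 ml of buffered saline, with at most a few percent DMSO. Confirm that this vehicle leaves pressure and cycle acceptance near pre-injection values, then compare the groups.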